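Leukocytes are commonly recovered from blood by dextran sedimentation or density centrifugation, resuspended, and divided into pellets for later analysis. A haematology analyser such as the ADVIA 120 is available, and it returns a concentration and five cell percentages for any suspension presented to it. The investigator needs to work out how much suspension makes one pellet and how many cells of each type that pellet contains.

The telling detail is that the cells reach a peroxidase-based analyser after isolation. Its gates expect neutrophils to hold their full store of myeloperoxidase, but even mild processing releases some, moving these cells towards the monocyte region.

Let n and m be the true neutrophil and monocyte fractions, and let q be the share of neutrophils crossing the boundary. Then:

Reported neutrophils = n − qn.

Reported monocytes = m + qn.

The relative monocyte error is qn/m, which grows as neutrophils dominate. With a ratio of ten to one, a q of just 0.1 doubles the monocyte result, and even nearly pure granulocytes can appear contaminated. The evidence is narrow and provides no value for q, so these equations cannot be inverted to repair a report.

The baso channel measures nuclear features, so q does not enter its total. However, it cannot distinguish lymphocytes from monocytes. Number and composition must therefore come from separate measurements, which gives this procedure.

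1. Measure the donor's count and differential in fresh blood, before any additions, when the gates still hold.
2. Isolate gently, on a consistent schedule, with few centrifugations.
3. Obtain the baso concentration C. For T cells per pellet, dispense V = T/C. Set aside the automated differential, flagged or otherwise.
4. Measure each fraction p on a stained cytospin or by lineage-marker flow cytometry. Choose flow for precise monocyte values, since 400 cells give a 95% margin of about ±2.3 points at 6%.
5. Calculate pT for each type, and document where p came from.

Blood fractions equal p only if all types are recovered equally. After dextran, test that against slides or flow in the first donors. Density separation deliberately violates it.

To test the explanation locally, compare plots before and after isolation. Neutrophils should shift left on the peroxidase axis without a corresponding baso change.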